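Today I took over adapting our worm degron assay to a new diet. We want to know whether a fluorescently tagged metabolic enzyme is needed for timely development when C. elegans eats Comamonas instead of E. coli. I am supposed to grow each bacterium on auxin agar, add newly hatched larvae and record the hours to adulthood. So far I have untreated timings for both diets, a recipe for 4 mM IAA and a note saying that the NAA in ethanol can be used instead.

An apparent interaction with diet could simply mean that one bacterium tolerates the plates better. With E. coli at this dose, both IAA and NAA from ethanol tend to give thinner lawns than the potassium salt K-NAA from water. That makes the suggested NAA a poor fallback, even though it supplies the same active ion as the salt. The evidence is sparse and may not carry over to Comamonas, so I have to check each species.

First I need 250 mM K-NAA in water, stored at 4°C. It goes into agar cooled to around 50°C, at 4 mL per liter for 1 mM and 16 mL for 4 mM, with plain agar as the control.

Next I need the solvent load for the acids, which is the stock's ethanol percentage multiplied by the ratio of final to stock auxin concentration. If I make 200 mM stocks in absolute ethanol, my controls need 0.5% at 1 mM and 2% at 4 mM.

Then I will grow each bacterium, without worms, from equal inocula on plain, ethanol and auxin plates. Adding matched ethanol to some K-NAA plates will help me tell solvent effects from those of chemical form. If treatment changes the lawns, I can drop the dose, move to the salt or spot on equal quantities of pregrown, concentrated cells.

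I may not need 4 mM at all. I will try 1 mM first, imaging the expressing cells at 0, 30, 60 and 120 minutes on each diet. Their background-subtracted signal over the untreated mean will tell me whether to go higher. I also want untreated worms with and without TIR1, in case the enzyme is already partly depleted.

Finally, I will time development on both K-NAA and IAA, on both diets, alongside solvent controls and untagged animals. A good lawn does not tell me which auxin will reveal the phenotype, and neither does so more reliably. I will not call the enzyme dispensable on either diet until I have tried both.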